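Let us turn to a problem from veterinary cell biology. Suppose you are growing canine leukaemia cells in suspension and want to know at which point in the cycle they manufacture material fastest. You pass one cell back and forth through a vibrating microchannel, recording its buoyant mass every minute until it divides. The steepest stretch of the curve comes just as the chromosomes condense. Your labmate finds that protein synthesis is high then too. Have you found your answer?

Most people would read the slope as biosynthesis and treat the protein assay as confirmation. The flaw is that animal cells also swell at this moment, by some 10–20%. The water is nearly weightless in medium, but solutes that accompany it, possibly ions, are weighed. They can account for the excess even while translation climbs.

So you repeat the weighing with swelling blocked. Add EIPA, initially at 10 µM, one to four hours before mitosis, leave it in, and run vehicle controls. Check that volume stays down and G2 growth carries on. Take slope over mean mass for the first 15 minutes of mitosis, and divide by the same quantity for the last 30 minutes of G2. The gap between the groups' average ratios estimates the swelling-associated part.

Then measure translation in both groups. If it is unchanged, the inhibited rate is your better guide to biosynthesis. If it falls, you cannot separate the causes. The supporting evidence is narrow and comes from mouse cells, so those checks are how you learn whether it carries over to dogs.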